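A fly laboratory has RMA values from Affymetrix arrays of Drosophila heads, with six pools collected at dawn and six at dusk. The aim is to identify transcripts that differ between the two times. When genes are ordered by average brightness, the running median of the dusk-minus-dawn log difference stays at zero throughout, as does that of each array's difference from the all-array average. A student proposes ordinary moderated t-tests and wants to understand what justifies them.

Write a summarized log2 value as x = t + d + e, where t is true expression, d is a smooth, array-specific function of intensity, and e is noise. RMA does not always eliminate d, especially when up- and down-regulation are unequal. If d differs between groups, a test mistakes it for biology and can return many small, false changes. If it differs among replicates, it adds variance. A correction follows from this model.

First, estimating d requires genes whose t is constant. A smooth distortion that preserves order leaves ranks alone, so stable ranks point to such genes. Remove the control probe sets, rank the remaining N within each array, and calculate their rank variances across arrays.

Second, regulated genes shift their neighbors' ranks, so selection must be gradual. Shed the (N − 5000)/4 least stable in each of four rounds, ranking anew each time, to keep 5,000.

Third, those genes need a stand-in for t. Their mean across arrays, with 25% trimmed from each end, gives an outlier-resistant reference r, which is calculated for all other genes too.

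Fourth, for an unchanged gene, M = x − r contains only relative distortion and noise. Smoothing M against A = (x + r)/2 by lowess, with span 0.25 on the selected genes, thus estimates each array's distortion f(A). Using all genes would risk mixing in real regulation.

Finally, interpolating and taking x − f(A) for every gene removes the distortion, which should flatten the trends and reduce replicate variance. This is global rank-invariant set normalization. It requires many unchanged genes across the range, and cannot resolve uniform shifts or gene-specific batch effects.

The model also says when to skip it. Differences in d would pull the running medians away from zero at some intensities. In these fly heads they stay at zero, between times and for every array, so f(A) is effectively zero and subtracting it would accomplish little. The student should run the moderated t-tests on the existing RMA values, with the usual FDR adjustment.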